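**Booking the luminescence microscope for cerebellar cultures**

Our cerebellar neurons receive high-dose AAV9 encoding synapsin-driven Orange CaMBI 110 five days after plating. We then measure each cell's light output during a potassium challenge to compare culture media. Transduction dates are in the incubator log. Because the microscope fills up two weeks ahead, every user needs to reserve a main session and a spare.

People usually book late to gain brightness, but this sensor aggregates when overexpressed, leaving fluorescent cells that barely glow and cannot report stimulation.

1. Reserve day 4 after transduction, because day 5 may already be too late.
2. Transduce spare dishes later, so that they reach day 4 for the spare session.
3. Count puncta at high magnification daily from day 3, because this schedule has limited support.
4. Postpone only for faint, diffuse fluorescence. Replace punctate cultures and image sooner, since waiting costs more cells.
5. Omit punctate cells before viewing traces and report their share, because they depress averages.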